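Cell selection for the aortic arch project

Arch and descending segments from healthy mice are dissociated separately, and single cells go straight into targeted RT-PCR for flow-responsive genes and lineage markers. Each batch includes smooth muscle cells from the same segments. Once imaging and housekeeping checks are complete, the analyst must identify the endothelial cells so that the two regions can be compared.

The usual filter rejects any Myh11-positive cell, but trace signal can occur throughout aortic endothelium, leaving nothing to compare.

1. Graph candidate and muscle Myh11 Cts together. This background has limited documentation, so establish whether you have it.
2. If so, split at the midpoint of their medians, provided the groups separate clearly. Higher Ct means less transcript, so retain Cdh5-positive cells above the split or without Myh11. Flag overlaps.
3. Look for Gpr116 and Eltd1 with minimal Lgr6 and Mrgprf, because identity needs independent support from both lineages.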